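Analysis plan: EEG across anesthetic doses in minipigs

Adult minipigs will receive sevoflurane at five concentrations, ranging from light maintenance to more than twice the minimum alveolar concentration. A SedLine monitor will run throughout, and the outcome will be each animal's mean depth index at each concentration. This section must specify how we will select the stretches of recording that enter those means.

Selection will rest on the raw trace, suppression ratio and muscle activity together. In beagles, SedLine can flag heavy suppression as artifact despite quiet muscles, so an artifact cutoff risks deleting our deepest data. To check this in pigs, we will compare artifact between flat and continuous EEG within each animal, with muscle activity low and electrodes undisturbed. Repeated rises during flat EEG that reverse as activity returns will confirm the risk. Unflagged stretches will also be reviewed, since they may be heavily suppressed. We will retain true suppression and exclude movement and confirmed electrode faults.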